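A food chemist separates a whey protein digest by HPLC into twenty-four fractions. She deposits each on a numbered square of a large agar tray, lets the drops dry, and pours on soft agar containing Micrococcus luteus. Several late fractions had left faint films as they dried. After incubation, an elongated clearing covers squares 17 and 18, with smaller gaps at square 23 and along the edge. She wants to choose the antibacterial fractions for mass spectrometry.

Begin with what a gap records: enough inhibitor was present there to stop growth. Equating a cleared square with an active fraction requires a further assumption, that the inhibitor remained centered on its deposit.

A readily diffusing substance enters the base agar and spreads outward, satisfying that assumption. A peptide that penetrates poorly can remain exposed on top. Molten agar may then drag it along and strand it elsewhere as the gel sets. Position now depends on both origin and flow, so one fraction could clear several squares, and cleared area could exaggerate its strength. This account is inferred from limited observations and supplies no maximum travel distance.

The procedure follows from those possibilities.

1. Because flow matters, mark every deposit, record where and in which direction the agar is poured, and avoid swirling.
2. Because displaced material can still act, examine the entire tray. List cleared deposits, trails joined to them, and isolated gaps separately, without demanding circles.
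3. Because a trail can cross an inactive deposit, trace it toward possible origins but leave 17, 18, and 23 undecided. Leave the edge gaps unassigned.
4. Because only separation removes that ambiguity, test each fraction on its own plate, with a solvent-only plate alongside. This is the decisive step. With the origin uncertain, include all twenty-four, and require repeatable inhibition while allowing its outline to vary.
5. Because transport predicts directional trails, pour replicates from different edges. Trails that change direction accordingly support transport. Comparable gaps on the blank suggest a problem with the overlay.
6. Because smeared area cannot measure strength, compare active fractions by placing about 5 µl of serial dilutions on an overlay that has already set. Include the solvent, since residual HPLC acid can inhibit growth.

She should submit the fractions that remain active when tested alone.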